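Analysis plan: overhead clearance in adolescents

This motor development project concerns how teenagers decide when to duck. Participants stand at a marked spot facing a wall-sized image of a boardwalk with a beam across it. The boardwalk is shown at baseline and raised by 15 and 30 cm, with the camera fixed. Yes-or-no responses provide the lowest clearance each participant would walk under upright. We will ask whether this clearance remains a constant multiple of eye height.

Clearance judgments arise from the layout a viewer perceives, which can differ from the layout the software draws. Apparent eye level may lie well to either side of the vanishing point vertically, and it may rise with the boardwalk. Camera height minus boardwalk rise could then exaggerate the loss of experienced height, making teenagers seem more cautious in the raised scenes. Our priority is therefore to measure eye height for every participant at every elevation.

Collection. After the clearance trials, we will redisplay the scenes with one fixed beam clearance, preserving stance and viewing geometry. Participants will move a thin horizontal line until it seems level with their eyes. They will make eight settings per scene, four starting at the top and four at the bottom, with scenes randomly ordered. Blank-screen settings will reveal biases unrelated to the picture.

Conversion. We will measure h, the screen distance from the boardwalk directly beneath the beam in that condition to the mean setting. For our vertical screen, subjective eye height is H = hD/d, where D is simulated beam distance and d is eye-to-screen distance. We will also log the setting's offset from the vanishing point, because eye level can go up even as H goes down.

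Comparison. Each critical clearance A will be divided by its matching H and by geometric eye height G, all in centimetres. We will estimate within-participant changes in both ratios with 95% confidence intervals. Scaling predicts no change. We will also divide the proportional change in A from baseline by the proportional change in each height, with one indicating full scaling.

Reporting. Both analyses will appear whatever the outcome. Support for subjective scaling is thin and comes from doorway judgments, so its extension to ducking needs this check. A nonsignificant difference will not establish constancy, and residual changes may reflect cues such as plank texture.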